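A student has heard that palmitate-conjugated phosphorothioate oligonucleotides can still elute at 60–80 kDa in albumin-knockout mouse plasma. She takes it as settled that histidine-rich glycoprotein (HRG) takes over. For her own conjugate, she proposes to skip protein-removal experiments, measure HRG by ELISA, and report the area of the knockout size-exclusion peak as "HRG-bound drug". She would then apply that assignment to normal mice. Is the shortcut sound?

**1. Would the peak and the ELISA establish binding to HRG?**

No. The peak can persist, but HRG is only one possible explanation. Human HRG binds with low-nanomolar affinity whether or not palmitate is attached, yet a plentiful, weaker binder such as transferrin could be responsible instead. An ELISA shows only how much HRG is there.

**2. Would an assignment in knockouts hold for normal mice?**

She cannot assume so. Albumin may still carry the conjugate when present, and knockout plasma has roughly double the usual amount of nearly every other protein.

**3. What should she do instead?**

She should measure Kd for albumin, HRG, transferrin and lipoproteins, with and without the lipid, and shortlist by binding-site concentration divided by Kd for each plasma. Next she should run normal and confirmed albumin-free plasma together, with free-probe and unconjugated controls. The decisive test is whether selectively removing HRG reduces the peak and restoring it brings the peak back. She should test transferrin likewise, and write "60–80 kDa complex" until a candidate passes.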